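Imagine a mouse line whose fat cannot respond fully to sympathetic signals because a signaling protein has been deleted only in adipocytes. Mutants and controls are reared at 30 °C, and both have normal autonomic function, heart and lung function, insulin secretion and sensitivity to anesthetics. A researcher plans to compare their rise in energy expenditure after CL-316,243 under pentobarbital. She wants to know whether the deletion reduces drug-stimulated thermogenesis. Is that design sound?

A whole-animal response reflects both what adipocytes can do and how well the body supplies them with drug, oxygen and fuel. For each mouse, the measured rise is R = expenditure after drug − baseline expenditure. The genotype gap is D = mean control R − mean mutant R.

It follows that D can be read as an effect on fat when the rest of the body, including its response to anesthesia, is comparable between groups. That cannot be assumed with body-wide sympathetic loss. There, D can be large under pentobarbital despite normal brown fat, and much of it depends on anesthesia for reasons not yet established. Such mice need awake measurements.

Here the deletion is restricted to adipocytes, and autonomic function, cardiopulmonary function, insulin secretion and anesthetic sensitivity are normal. The condition is met, and anesthesia offers a quieter measurement of R.

She should match dosing, temperature and time window, then estimate D within each sex by ANCOVA with genotype, sex and body weight. The design is sound, and she should proceed with the anesthetized assay.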